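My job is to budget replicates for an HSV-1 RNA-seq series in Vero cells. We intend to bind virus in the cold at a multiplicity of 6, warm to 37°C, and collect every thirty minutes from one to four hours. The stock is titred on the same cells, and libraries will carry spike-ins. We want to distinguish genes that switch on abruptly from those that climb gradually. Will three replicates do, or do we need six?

Uninfected bystanders would be the obvious worry, but a multiplicity of 6, titred on these cells, leaves only about one cell in four hundred untouched.

What bothers me more is that the tubes are labelled by time since a common trigger, while the biology runs on each cell's own progress. Wherever unequal lags follow a trigger, averaging turns individual steps into a smooth slope. Replication then measures that slope more precisely without recovering the steps.

Our trigger is warming, and at this dose and temperature I should expect expression to begin over some three hours. With six replicates we could confidently call a gene gradual when it snaps on in every cell.

Nor can I cure this with a briefer entry window. Even cells whose nuclei receive HSV-1 genomes almost together begin expression far apart, probably because much of the variability lies in what happens next. What helps is an empirical matter: 39°C tightens onset most, and a multiplicity near 20 roughly halves the gap between the first cells and the median, while barely changing the spread of the middle half.

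I will provisionally budget three replicates and put the savings into time-matched 39°C mocks and a pilot. I will bind at a multiplicity of 20 for an hour at 4°C, wash once with cold PBS, and shift quickly to a steady 39°C. Since the support rests mostly on a heat-responsive reporter, I will compare cell-by-cell onset of a native viral gene at both temperatures before ordering libraries.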